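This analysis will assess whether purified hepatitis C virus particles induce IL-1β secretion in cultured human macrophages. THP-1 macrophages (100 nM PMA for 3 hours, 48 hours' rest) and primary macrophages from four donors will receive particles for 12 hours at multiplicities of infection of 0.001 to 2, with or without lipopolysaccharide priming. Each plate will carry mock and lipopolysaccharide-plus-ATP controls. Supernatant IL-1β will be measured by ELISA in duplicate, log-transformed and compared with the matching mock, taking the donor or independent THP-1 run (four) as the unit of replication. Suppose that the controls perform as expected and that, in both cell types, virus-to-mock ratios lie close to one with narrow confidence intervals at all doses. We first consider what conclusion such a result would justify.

Let's look at what sits on each side of our ratio. Virus and mock wells share a donor or run, a differentiation history, a priming condition and a plate, so differences in cell yield and ELISA calibration should largely cancel. The virus wells also receive whatever survives purification. That material could create a false positive, but to create this null it would have to offset a real response almost exactly across a 2,000-fold dose range in two cell types, which is implausible.

One thing that would not cancel is an inability to respond, since two unresponsive wells also give a ratio of one. Might our short PMA pulse and long rest do that? Rested cells can carry less pro-IL-1β than cells fresh from overnight PMA, so a stimulus that only triggers processing could be missed. However, our lipopolysaccharide-primed arm supplies that precursor, and the ATP control shows that processing and release work. ATP is a strong stimulus and doesn't test every viral sensor, but the primary macrophages never saw PMA and give the same answer. The differentiation protocol is therefore an unlikely explanation.

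We should also ask whether the assay floor could flatten the ratios. Unprimed mock and virus wells might both lie below detection, and substituting the same value would make their intervals artificially tight. We would report those as undetectable. Any response hidden there would be tiny beside the positive control, so it would not alter the practical reading.

We can conclude that these purified HCV particles do not induce appreciable IL-1β secretion from THP-1 or primary macrophages within 12 hours at multiplicities up to 2, with or without priming. The upper confidence limits tell us how large an increase we can exclude. This is an informative negative result, although it does not extend to higher doses, longer exposures, transfected viral RNA or macrophages in an infected liver.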